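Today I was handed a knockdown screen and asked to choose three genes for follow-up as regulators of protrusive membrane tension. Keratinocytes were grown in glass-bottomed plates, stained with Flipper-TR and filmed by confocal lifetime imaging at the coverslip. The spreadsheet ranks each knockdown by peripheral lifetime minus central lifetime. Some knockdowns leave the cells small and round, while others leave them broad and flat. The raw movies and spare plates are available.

Before choosing genes, I need to ask what a cell with no protrusion would score. It would not be zero. Membrane stuck to glass reads around 0.25 ns lower than free membrane, and the slice picks up free membrane rising at the periphery. That gives a 1–2 µm rim even with actin stopped. A knockdown that abolishes protrusive tension could keep a respectable score, while one that merely changes edge shape could move in the ranking.

So I will return to the movies, select sectors advancing faster than 0.2 µm/min, and note which knockdowns have none. I will profile lifetime to 10 µm inward where size permits. My provisional ranking will use the slope and absolute lifetime beyond 2 µm, looking for changes in the long, nearly linear decline.

For the shortlist, I will equalise shapes on micropatterns and image each knockdown with and without 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtracting arrested from untreated at each distance isolates the actin-dependent part. I will choose on that basis, remembering that a knockdown could also shift lifetime through lipid composition.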